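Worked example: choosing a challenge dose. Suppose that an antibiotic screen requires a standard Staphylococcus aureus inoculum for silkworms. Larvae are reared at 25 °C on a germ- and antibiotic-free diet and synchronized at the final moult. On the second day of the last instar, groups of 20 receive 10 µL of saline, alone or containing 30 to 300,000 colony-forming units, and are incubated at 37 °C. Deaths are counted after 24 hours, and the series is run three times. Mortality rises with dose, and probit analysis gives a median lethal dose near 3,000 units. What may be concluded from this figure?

If this figure later misled your screen despite healthy saline controls, the first place I would look is the move from 25 °C to 37 °C. That temperature stresses silkworms and speeds staphylococcal growth, so larvae could survive heat alone yet succumb to far fewer bacteria than they would in cooler conditions. Saline controls cannot reveal that interaction. It is probably substantial, and could shift the median lethal dose by orders of magnitude. However, it only makes your number wrong if you apply it at another temperature or treat it as an intrinsic measure of virulence. In a screen run at 37 °C, it is simply part of the model.

I would next ask whether something in the inoculum, such as carried-over culture toxin, killed the larvae in a way that antibiotics could not prevent. That is unlikely here. Reaching 3,000 units in 10 µL takes a dilution of roughly several thousandfold from a dense culture, leaving little broth or toxin. The bacteria themselves, doubling roughly hourly or faster, have ample time to reach a lethal burden.

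Finally, the 24-hour count cannot distinguish larvae that have cleared the infection from those that will die tomorrow. Later deaths are quite likely, and would matter if the screen ran longer or you interpreted survival as cure.

You may conclude that about 3,000 colony-forming units of this strain kill half of these synchronized larvae within 24 hours at 37 °C, within the probit confidence limits. The dose series brackets that value well, and it is a sound basis for a standard inoculum under the same conditions. For a wider rescue window, take the dose giving about 90% mortality from the same curve, verify it by plating, and include a known effective antibiotic. Recalibrate if the strain, diet, larval stage, temperature or endpoint changes.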